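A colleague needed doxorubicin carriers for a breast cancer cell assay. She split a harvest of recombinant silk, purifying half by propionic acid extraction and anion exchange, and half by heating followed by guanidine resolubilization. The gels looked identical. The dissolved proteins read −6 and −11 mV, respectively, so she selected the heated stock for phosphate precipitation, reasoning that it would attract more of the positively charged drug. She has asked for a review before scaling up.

This choice could discard the better carrier. Assembly can reverse the charge ranking, leaving acid-route spheres roughly twice as negative and holding over half again as much doxorubicin. The evidence is preliminary, so she should make both kinds and measure their zeta potentials in 10 mM NaCl. She should then incubate 1 mg of each overnight in 1 ml of 25 µg/ml drug and choose by depletion of the supernatant. Her acid stock should stay untreated meanwhile. Precipitating it and redissolving it in guanidine thiocyanate removes the spheres' size and texture differences, with unknown effects on charge and loading.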